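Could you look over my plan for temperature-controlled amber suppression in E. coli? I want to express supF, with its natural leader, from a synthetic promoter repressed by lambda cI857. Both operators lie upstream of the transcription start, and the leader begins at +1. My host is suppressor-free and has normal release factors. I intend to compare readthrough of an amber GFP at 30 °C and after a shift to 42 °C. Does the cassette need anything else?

Your cassette can be built as drawn. What I look for in a regulated tRNA gene is an operator that gets copied into RNA ahead of the tRNA. That arrangement can destroy suppressor activity, as it does with supP under the LldR promoter, and it is the reason to insert a hammerhead ribozyme. Your operators both precede the start site, so neither enters the transcript. The cell will make an ordinary supF precursor for RNase P to trim, and a ribozyme is unnecessary.

Clone the cassette and confirm its sequence. Express the reporter constitutively, with its single amber codon at a site that accepts tyrosine. Alongside your test strain, grow one with no suppressor and one with constitutive supF. Include a stop-free GFP strain too, because temperature itself affects growth and fluorescence.

Split each culture between the two temperatures, and normalize fluorescence to optical density. Compare each reading with the controls from the same temperature. Signal above background at 30 °C gives your leak, and that at 42 °C gives induced readthrough. Go ahead with the natural leader.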